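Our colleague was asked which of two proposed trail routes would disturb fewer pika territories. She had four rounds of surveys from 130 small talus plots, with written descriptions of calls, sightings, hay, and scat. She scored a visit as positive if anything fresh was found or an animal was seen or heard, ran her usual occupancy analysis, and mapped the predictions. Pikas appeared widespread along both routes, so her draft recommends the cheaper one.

The routes may look alike because misplaced calls and misdated scat make empty talus seem inhabited. Before choosing, she should classify individual observations, treating confident sightings and mucus-bound scat as certain, and calls, lone haypiles, and loose scat as uncertain. Each sign and class then needs its own detection probability, p in occupied plots and f in empty ones. Setting f to zero for certain records anchors both estimates. She should redraw the map from that fit and, since true occupancy is unknown, see whether the ranking survives stricter classification.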